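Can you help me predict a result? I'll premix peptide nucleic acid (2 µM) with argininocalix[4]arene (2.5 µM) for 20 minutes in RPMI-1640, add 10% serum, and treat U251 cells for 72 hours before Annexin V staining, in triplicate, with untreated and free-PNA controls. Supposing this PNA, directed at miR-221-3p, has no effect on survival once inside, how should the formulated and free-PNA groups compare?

Free PNA has a neutral backbone and enters cells poorly, whereas the calixarene should deliver much more of it. If intracellular PNA does not affect survival, that difference in uptake cannot itself change Annexin V staining, so any gap would have to come from the formulation.

The main candidate is carrier toxicity, since cationic amphiphiles can damage membranes and the exposure lasts three days. To change the comparison, the carrier would have to kill enough cells to exceed ordinary well-to-well variation, roughly several percentage points. That is unlikely at 2.5 µM, a low dose carrying only about 10 µM of arginine units. Association with PNA and binding to proteins in 10% serum should further reduce the free amphiphile available to membranes. Mild growth slowing is possible, but Annexin V reports the fraction of cells exposing phosphatidylserine, so fewer cells would not by itself raise the reading.

The formulated and free-PNA groups should therefore show similar, low Annexin V-positive fractions, both close to the untreated baseline. A carrier-only well would help attribute any unexpected increase, but its absence does not change this prediction.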